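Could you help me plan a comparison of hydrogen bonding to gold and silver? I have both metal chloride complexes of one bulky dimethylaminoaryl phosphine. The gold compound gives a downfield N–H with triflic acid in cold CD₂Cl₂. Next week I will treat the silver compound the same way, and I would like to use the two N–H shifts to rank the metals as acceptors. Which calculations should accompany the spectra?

First secure a protonated sample that still contains silver. Triflic acid is likely to precipitate AgCl and protonate phosphorus, even cold. Use HCl, whose chloride apparently retains the metal in an ammonium dichloroargentate zwitterion.

Record references on about 10 mg in CD₂Cl₂ at −70 °C. Add one equivalent of 4 M HCl in dioxane (0.25 µL per µmol) in a dry ice bath, and return the tube cold. If the new ³¹P resonance is featureless, try −60 °C and then −50 °C, but no warmer. A doublet that survives proton decoupling shows bound silver. Verify the N–H by ¹H–¹⁵N HSQC, and repeat spectra to check stability, since these conditions come from a single ligand.

Your ranking will need rethinking, because you would be comparing a gold monochloride cation with a neutral silver dichloride species. Calculate NMR parameters for the latter, including both N–H···Ag and N–H···Cl conformers. They may be nearly equal in energy and spectroscopically indistinguishable, so a downfield N–H cannot by itself establish a bond to silver, much less rank the metals.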